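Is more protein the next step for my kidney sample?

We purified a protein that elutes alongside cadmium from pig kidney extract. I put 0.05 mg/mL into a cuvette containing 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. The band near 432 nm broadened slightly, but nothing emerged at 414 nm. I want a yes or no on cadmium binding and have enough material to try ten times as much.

Keep the protein where it is and add 0.1% SDS to the reagent after the 432 nm band has formed. Your protein may already be removing cadmium. Released TPPS can stick to proteins, which pushes its 414 nm band toward that of the cadmium complex and hides the change. Extra protein offers more places to stick, while SDS suppresses the sticking. Until you repeat the measurement, you have neither a yes nor a no.

To see whether this is happening, compare cadmium-free TPPS with and without protein, then repeat that pair in SDS. The detergent should bring any shifted peak back to 414 nm.

Now rerun your sample from 400 to 450 nm against a protein-free blank. Binding shows as growth at 414 nm with a decline at 432 nm. Lysozyme at 0.1 mg/mL should be negative, and EDTA added with your protein present should produce the free-dye peak.

These conditions are not widely tested, and SDS could disrupt your binding site. Verify either answer by calorimetry without dye or detergent.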